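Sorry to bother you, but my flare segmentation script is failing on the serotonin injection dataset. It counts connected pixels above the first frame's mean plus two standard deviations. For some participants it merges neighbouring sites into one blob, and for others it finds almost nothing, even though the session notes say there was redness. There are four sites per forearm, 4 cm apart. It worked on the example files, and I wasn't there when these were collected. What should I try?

My best bet is that the first frame isn't always a true baseline. If recording began after the injections, early flares would inflate both the mean and standard deviation, leaving almost nothing above threshold. A quiet baseline gives a much lower cutoff, which can join neighbouring sites.

View the first and peak frames on one colour scale for a few failures and a working example, with their thresholds printed. Ask whoever collected them about injection timing and settings, too.

If the first frame already shows flares, use a separate preinjection image or distant unaffected skin as your reference. Mask out the background, which also inflates the standard deviation. If the whole arm brightens or shifts over time, register the frames and correct against unaffected skin.

If the merged flares really touch, which takes a radius of only 2 cm, mark the injection points and assign each suprathreshold pixel to the nearest one. Flag those areas as truncated. Where overlap is heavy, fall back on mean signal within a fixed radius, say 1.5 cm.

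For sites that remain empty, check the time course. Recording may have missed the peak, or the noted redness may have been local, with little spreading flare. Then rerun everyone with one rule, chosen blind to treatment.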